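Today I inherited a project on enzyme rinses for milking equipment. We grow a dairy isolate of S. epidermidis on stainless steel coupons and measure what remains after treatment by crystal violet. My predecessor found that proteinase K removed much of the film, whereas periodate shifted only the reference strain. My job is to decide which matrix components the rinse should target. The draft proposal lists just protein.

I can't drop PNAG as a target yet. Films that rely on this polysaccharide sometimes survive periodate, however well the reference responds, and ours could rely on protein simultaneously.

I'll cleave PNAG directly with dispersin B, starting from the plate conditions of 20 µg/ml for half an hour at 30°C. If stain falls reproducibly below that on buffer-treated coupons, both components become targets.

Not every lab finds periodate resistance, and I don't know how well plate behavior carries over to steel. Periodate-treated coupons from the same batch will show whether the two reagents disagree here.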